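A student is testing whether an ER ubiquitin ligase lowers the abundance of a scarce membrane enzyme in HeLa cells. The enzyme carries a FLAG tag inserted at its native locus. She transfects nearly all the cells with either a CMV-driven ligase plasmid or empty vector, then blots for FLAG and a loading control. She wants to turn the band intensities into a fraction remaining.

Most people would first divide the loading-normalized signal with ligase by that without, and here they would be right. At steady state, abundance equals synthesis s divided by the degradation constant k. With synthesis unchanged, the ratio is therefore k(without)/k(with).

This reasoning can fail when a CMV-driven substrate floods the endogenous degradation machinery, which calls for a weaker substrate promoter. Her scarce enzyme, however, comes from its own locus, and CMV drives only the ligase. She can calculate the ratio as planned and confirm faster turnover with a chase.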